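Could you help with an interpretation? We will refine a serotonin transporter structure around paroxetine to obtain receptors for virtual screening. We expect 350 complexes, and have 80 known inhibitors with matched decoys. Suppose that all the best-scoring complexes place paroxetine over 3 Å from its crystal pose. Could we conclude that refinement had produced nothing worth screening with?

You would be treating a missing marker as a missing ability, which misclassifies every candidate that works without displaying it. Neurons silenced by an enzyme, for example, can express too little of an accompanying fluorescent reporter to be recognised as silenced.

Your marker is the pose, and you could be writing off useful pockets. In class A GPCRs, even a flipped ligand can leave the best screening model, probably by shaping room for other chemistry, while near-native models can lose to the crystal. Whether transporters behave likewise needs checking.

Cluster your top 25 or so by interaction fingerprint, starting at a Jaccard distance of 0.6. Dock inhibitors and decoys into the crystal and each cluster's best scorer, including lone members. Judge by early recovery, and confirm with held-out inhibitors.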